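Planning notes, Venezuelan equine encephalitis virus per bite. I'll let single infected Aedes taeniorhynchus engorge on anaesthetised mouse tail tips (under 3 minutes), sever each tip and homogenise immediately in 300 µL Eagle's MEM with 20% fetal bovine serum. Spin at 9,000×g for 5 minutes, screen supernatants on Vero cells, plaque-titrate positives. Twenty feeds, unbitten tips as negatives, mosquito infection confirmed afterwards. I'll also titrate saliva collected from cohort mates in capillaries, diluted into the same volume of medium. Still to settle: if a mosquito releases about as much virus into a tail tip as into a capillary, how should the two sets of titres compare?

Let's put the same amount of virus in each tube's starting sample and ask where we could lose it. The final volumes match, so dilution cancels.

First, the tail has a circulation, and the mosquito can swallow some of its own saliva. To open a tenfold gap, those routes would have to remove 90% of the deposit. But much of the saliva goes into tissue outside vessels during probing, and we take the tip within minutes, so most should still be there. That is also far too soon for replication to add anything.

Second, virus could stick to tissue or be inactivated during homogenisation. We have prompt processing and protective serum, and this spin clears debris without pelleting free virions. Some loss is plausible, but an order of magnitude is unlikely. Recovery of a known amount from a control tip would size it.

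Third, individual mosquitoes vary widely, and small deposits may fall below detection, so we should keep negative samples from confirmed infected mosquitoes in both sets.

With equal release, we should see broadly similar, overlapping titres, perhaps slightly lower from the tails. We shouldn't read much into a twofold gap, whereas a consistent tenfold gap would suggest that release really differs.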